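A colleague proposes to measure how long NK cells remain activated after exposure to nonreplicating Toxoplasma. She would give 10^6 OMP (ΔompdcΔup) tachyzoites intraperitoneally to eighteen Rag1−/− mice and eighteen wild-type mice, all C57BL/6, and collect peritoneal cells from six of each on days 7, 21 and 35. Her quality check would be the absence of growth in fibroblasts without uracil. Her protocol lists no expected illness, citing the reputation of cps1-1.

As written, this plan will lose its later Rag1−/− groups. This dose of OMP kills these mice in two to three weeks. Free peritoneal parasites increase roughly tenfold by day 12, so the exposure cannot be called nonreplicating either.

Her stock could pass its check perfectly, because the multiplying parasites remain uracil-dependent, probably drawing on the host's supply. The reported tolerance of cps1-1 does not carry over to OMP. I recommend the following revisions.

1. Move every harvest to day 12 or earlier, for example days 4, 8 and 12, in both genotypes. This is the change that matters most.

2. List progressive illness as expected in the knockouts. Agree humane endpoints for weight loss, posture and activity with the veterinarian, check the mice at least daily, and euthanize any that reach them.

3. Count free parasites in each lavage alongside the NK cell measurements. Prolonged activation in the knockouts could simply reflect a growing stimulus.

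4. Wash recovered parasites and grow them on fibroblasts for three days with and without 300 µM uracil. Growth without uracil indicates reversion or wild-type contamination and calls for a new stock.

5. Treat the five-week question as a separate experiment needing another strain or dose. Try that choice in about four Rag1−/− and four wild-type mice, watched beyond day 21 and preferably to day 35, with the same endpoints. Count and reculture parasites from any that sicken and from an additional day 12 group. Illness or rising counts with parasites that are still auxotrophic would mean changing strain or dose and piloting again, while healthy mice without rising counts would justify a full cohort.

The present cohort should go ahead on the 4, 8 and 12 day schedule, with the word "nonreplicating" removed from its aim.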